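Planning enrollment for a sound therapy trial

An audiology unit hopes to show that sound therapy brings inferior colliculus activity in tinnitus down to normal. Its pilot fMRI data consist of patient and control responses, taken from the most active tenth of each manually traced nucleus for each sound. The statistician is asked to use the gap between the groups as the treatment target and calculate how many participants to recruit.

A quick calculation could size the trial around a gap that vanishes under another outline, because tracing choices can affect patients more than controls. Reanalyze the pilot with blinded tracings and a shared template. Within each, choose the top 10% of voxels both per sound and once by an omnibus F-test. Change the outline alone first, as it appears to matter most, and compare traced-minus-template values between groups. Calculate enrollment across the resulting gaps and their confidence intervals. Support for this concern is limited, and neither outline is proven correct, but a target found with only one is method-dependent.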